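A short detection tag on the tail of a mutant yeast protein, Net1, can apparently reverse an experiment's answer. Untagged, the mutant helps certain strains that struggle to finish dividing. Tagged, it reportedly makes them worse. The evidence is limited, and nobody knows why.

Checking the tag on the normal protein would not settle the matter. A label that is harmless on one molecule may matter on a close relative.

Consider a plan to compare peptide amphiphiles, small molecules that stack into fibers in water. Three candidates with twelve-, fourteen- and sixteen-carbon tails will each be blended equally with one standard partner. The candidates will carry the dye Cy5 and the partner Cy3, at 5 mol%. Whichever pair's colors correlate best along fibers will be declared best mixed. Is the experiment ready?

Here too, one attachment is trusted to treat several relatives alike. The tail variants take the place of the normal and mutant proteins, and the dye that of the tag. This shared logic implies no shared mechanism, but a difference credited to tail length could belong to the combination of tail and dye. Any candidate might be wrongly favored.

The experiment needs more work. Trading Cy3 and Cy5 between amphiphiles can change both the average and the spread of correlations, even at 5 mol% far from the segment that zips them into sheets. Image all three pairs both ways, without pooling. Since removing dyes also removes the picture, use other instruments for the ranking. Look for unlabeled blends whose circular dichroism departs from the weighted average of their ingredients, and whose monomers converge in their rates of exchanging hydrogen for deuterium. Rank qualitatively where these agree.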